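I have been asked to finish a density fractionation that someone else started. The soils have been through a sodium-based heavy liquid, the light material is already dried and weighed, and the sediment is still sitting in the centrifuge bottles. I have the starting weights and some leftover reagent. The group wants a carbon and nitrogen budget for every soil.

My instinct is to rinse that sediment clean, but what would go down the drain? It is loaded with sodium, and fresh water will mobilise its organic matter. Three rinses could take around a tenth of the soil's carbon, and spinning harder won't retrieve anything dissolved.

So I'll draw off the liquid and dry the sediment unwashed. The residue stays, which means testing the leftover reagent to confirm it carries no C or N. Then I'll multiply each measured concentration by the dry weight, salt included, and divide by the starting soil weight. The dilution cancels.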